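Whenever you add together things that move in different directions, a strong effect can come out looking slight. I like the example of nematodes kept warm on different bacterial diets. Diet mainly changes early deaths, and the survival curves later meet or cross. A test that accumulates differences across the whole lifespan can find nothing, although plotting mortality by age reveals the effect.

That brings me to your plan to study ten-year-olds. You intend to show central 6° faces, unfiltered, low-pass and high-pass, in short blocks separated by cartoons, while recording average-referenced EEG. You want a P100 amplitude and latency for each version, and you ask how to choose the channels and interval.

Where the worm test sums over ages, a channel cluster sums over places. In adults, high-pass faces can reverse the deflection at O1, Oz and O2, probably because a negativity evoked by fine detail overlaps it. Adult findings are mixed, and in children I can only suspect it. But pooling reversed and positive channels could make you mistake cancellation for immature processing of detail.

Start from PO7 and PO8 for all versions. Before scoring, draw each version's waveform at all five sites, as the collapsed one may show nothing amiss. Keep only sites with a positive peak every time, which in children might include O1 and O2. Leave the order of sizes and latencies open, since even adult labs disagree. Try 60 to 140 ms, and stretch that single window until it comfortably holds every condition's peak.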